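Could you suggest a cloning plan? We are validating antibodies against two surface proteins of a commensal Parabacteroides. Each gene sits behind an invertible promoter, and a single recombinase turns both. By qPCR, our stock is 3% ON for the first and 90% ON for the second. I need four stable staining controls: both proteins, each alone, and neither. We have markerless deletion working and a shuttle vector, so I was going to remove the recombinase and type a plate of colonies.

That plate will mostly contain OFF/ON clones, because deletion preserves whatever orientations a cell already had. If the switches are independent, ON/OFF makes up 0.3% of your stock. A 95% chance of finding it takes ln(0.05)/ln(1 − 0.003), or about 1,000, independent deletants.

Make just one, then let it switch again temporarily.

1. Give it the recombinase gene, with a working promoter, on your shuttle vector. The vector must replicate without integrating.
2. Grow under selection until orientation PCR shows both states well represented at each promoter, using the deletant and wild type as controls.
3. Passage several cultures without antibiotic, then patch colonies to find sensitive ones. Losing the plasmid fixes their new orientations.
4. Type these. About 30 suffice for a combination present at 10%.
5. Keep several isolates of each, and confirm that the plasmid and recombinase are gone and the orientations survive passage.

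Plasmid-borne recombinase can remove the natural bias, but the evidence comes from one Bacteroides enzyme, so step 2 is your test. Measure both transcripts before interpreting staining intensity, since one locus may affect the other.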